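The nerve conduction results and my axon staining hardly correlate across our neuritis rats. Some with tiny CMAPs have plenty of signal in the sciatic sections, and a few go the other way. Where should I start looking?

Start with the rats that have tiny CMAPs and plenty of staining. My first suspicion is conduction block or damage distal to your sections, since a sciatic axon can stain well without delivering an impulse to muscle. Compare their ankle and sciatic notch traces, then work through these possibilities.

- Demyelination or nodal injury is likely if the distal CMAP is preserved but the proximal one is much smaller. A broadened response suggests temporal dispersion, so compare area and duration too. Examine myelin in toluidine blue semithin sections, or stain for MBP, with Caspr and sodium channels for the nodes.
- The lesion may be outside your sample. Small CMAPs at both sites suggest axon loss or very distal block, so examine the distal tibial nerve and the recorded muscle's endplates. Experimental autoimmune neuritis often hits the roots hardest, so check F waves and lumbar roots too.
- The stain may overstate surviving axons. Swollen axons and debris remain neurofilament positive, and much of the sciatic signal is sensory. Count intact profiles in transverse sections at high magnification, blind, adding ChAT for motor axons if possible.
- Recording error can shrink a CMAP. Confirm supramaximal stimulation, since demyelinated fibres need more current, and standardise electrode position. Keep body temperature near 37°C and the limb warm.

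For the rats with good CMAPs and weak staining, first restain them alongside a normal nerve in one batch. Oedema and infiltrating cells also dilute percentage area, so calculate total axons per nerve. If the loss is real and several weeks old, collateral sprouting may have restored the CMAP.

The quickest first pass is to review traces and high-power images for the three or four worst mismatches in each direction, checking that side and time point match. Then plot axon counts against distal CMAP, separately for each disease stage. If it remains unclear, endplate innervation in the recorded muscle is your best tiebreaker, because intact terminals with a tiny CMAP favour functional failure over axon loss. Count only those with continuous branches as intact, since neurofilament can fragment yet still stain in the hours after antibody and complement injury. That may not happen in your model, so compare a few z-stacks with healthy muscle first.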